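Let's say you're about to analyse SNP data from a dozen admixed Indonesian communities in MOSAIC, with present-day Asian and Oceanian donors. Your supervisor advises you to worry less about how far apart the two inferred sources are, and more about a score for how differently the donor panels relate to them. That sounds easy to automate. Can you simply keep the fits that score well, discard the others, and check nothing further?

No, you can't use it alone, although your supervisor has picked the better guide. The score is called Rst. When MOSAIC is fitted to real human populations, expected accuracy hardly moves with the Fst between sources, whereas it does tend to rise with Rst. But Rst leaves roughly nine tenths of the variance unexplained. It has no established dividing line for you to automate, and although it picks out hard cases in simulations, its superiority to Fst for true accuracy remains unproven.

So here is what you do. Hand each segment to its most probable ancestry, which gives you partial genomes for two sources, a and b. If a community has almost none of the minor ancestry, put it to one side, because Fst estimation will fail. Now estimate Fst, which I'll call F, between the sources and between each source and every panel p. Use Weir–Cockerham with the counts at each site, and sum the tops and the bottoms before you divide.

For each panel, square the difference between F(a,p) and F(b,p), and divide by the average of those two values. Take the mean over panels, and you have Rst.

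Then comes the companion you must not skip. Take your haploid ancestry probabilities X at G positions, work out [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], and average over ancestries. That approximates expected r². It moves with true accuracy, but it flatters you, and how much depends on Rst.

What about the low scorers? Look before you discard them. Is one panel closest to both sources? Does another method give a different date? Would fewer sources do? Simulate the event you fitted, keep its sources out of the panels, and see whether poorer donors drag down Rst and true accuracy together. If suspicion falls on the panels, begin by trying closer donors.

Report both numbers next to source Fst, and keep the fits for which Rst and expected r² both make the case.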